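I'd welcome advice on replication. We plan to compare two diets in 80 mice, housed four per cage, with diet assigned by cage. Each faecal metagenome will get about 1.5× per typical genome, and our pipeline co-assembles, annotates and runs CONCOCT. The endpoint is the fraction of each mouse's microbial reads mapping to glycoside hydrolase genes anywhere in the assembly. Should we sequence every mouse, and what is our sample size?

Many thin measurements can be troublesome when software clusters them as though they were precise, since a handful of reads fluctuates widely by luck. CONCOCT may consequently put some of your contigs in the wrong genomes. Reports on this are mixed, and anyone making claims about those genomes would need to check the bins.

Your endpoint, however, sums over the whole assembly. A gene contributes the same reads whether its contig lands in the right bin, the wrong one or none, so binning errors cannot move the result.

Sequence all 80 and leave the pipeline alone. Calculate the fraction for each mouse, average within cages, and compare diets with the 20 cages as your independent units.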